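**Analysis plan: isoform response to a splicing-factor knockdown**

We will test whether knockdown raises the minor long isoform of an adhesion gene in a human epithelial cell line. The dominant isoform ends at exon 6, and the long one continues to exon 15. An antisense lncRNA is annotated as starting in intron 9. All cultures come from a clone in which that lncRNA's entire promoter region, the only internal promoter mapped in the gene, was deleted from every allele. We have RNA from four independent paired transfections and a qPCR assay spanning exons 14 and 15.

**Choice of assay.** We will use the existing exon 14–15 assay. Distal junctions become unreliable when an internal antisense promoter also produces a sense RNA that splices into the host's remaining exons. In cells with such a transcript, we would need a forward primer upstream of that promoter. Our clone has no copy of the promoter, in either the knockdown or the control cultures, so this source of shared exons is absent.

**Quality control.** A dilution series will establish E, the amplification factor per cycle, and the range over which the assay is linear. We will require a single product and clean controls without template or reverse transcriptase. We will also verify the knockdown in each transfection.

**Quantification.** Relative quantity will be Q = E^(Cq of calibrator − Cq of sample), with pooled control cDNA as the calibrator. Each value will be divided by the geometric mean Q of two reference genes unaffected by knockdown.

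**Reporting.** We will analyze paired differences in log2 normalized quantity and report the fold change in long-isoform mRNA with its 95% confidence interval.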